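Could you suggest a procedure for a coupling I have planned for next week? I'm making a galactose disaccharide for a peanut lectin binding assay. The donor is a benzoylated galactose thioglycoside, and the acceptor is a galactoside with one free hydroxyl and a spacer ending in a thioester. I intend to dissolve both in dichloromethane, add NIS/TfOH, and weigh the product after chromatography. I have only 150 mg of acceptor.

Adding promoter to both partners can give little product, as it does with an N-acetylglucosamine acceptor bearing a thioester linker. Yours may differ, so expose a few milligrams of acceptor alone to your promoter conditions, quench, and examine it by TLC and mass spectrometry. If it survives, try both addition orders on a small scale and keep the better one. If it reacts, or you cannot check, try preactivation first. Treat the donor alone with AgOTf (three equivalents) and p-toluenesulfenyl chloride (one equivalent) at −78 °C, and add the acceptor only once the donor is consumed.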